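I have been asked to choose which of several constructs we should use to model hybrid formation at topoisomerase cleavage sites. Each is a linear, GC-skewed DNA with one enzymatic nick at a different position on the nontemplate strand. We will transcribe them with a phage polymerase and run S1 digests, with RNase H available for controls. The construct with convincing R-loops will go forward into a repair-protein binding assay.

My choice depends on what I count as an R-loop. If I demand that RNase H erase S1 cleavage, I risk discarding the very construct we want. In nicked SNRPN DNA transcribed by T7 polymerase, the hybrid covers the template, and stripping it away in the presence of S1 breaks the molecule. I should anticipate that in our constructs and test for it.

I need efficient nicking and ends placed so that the products will separate. I will set S1 low enough to leave nicked, untranscribed DNA almost whole. Each construct then gets nicked and unnicked versions, with and without transcription, and each of those gets buffer, S1, RNase H or both at once.

From total length L and distance n between the upstream end and the nick, I can predict a crisp fragment of length n and a smear around L − n − h. For h, the hybrid's reach past the nick, 100–200 nucleotides is only a starting estimate. A separate aliquot will show whether RNase H eliminates the S9.6 supershift. Bisulfite cannot certify reannealing, because footprints can disappear while structures remain.

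If the supershift survives, I will fix the digestion before judging anything. If RNase H removes both the shift and S1 sensitivity, the ordinary reading applies to that construct. If the predicted fragments appear strongly only with nick, transcription and both enzymes, the construct stays on my shortlist.

For those constructs I will also add S1 at several intervals after RNase H. Should cutting require simultaneous addition, I will try completing RNA removal first as our control. Should it persist, I cannot offer that material as restored duplex in the binding assay.

I will pick a construct with a clear, RNase H-sensitive supershift and use its nicked, untranscribed version as the duplex reference.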